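Can a drug change the tool used to measure its effect? Degrading the cofactors CBP and p300 can boost output from an introduced gene, and the extra protein possibly masks a decline in its chromosome binding. Any assay that borrows the treated cell's machinery is open to such distortion.

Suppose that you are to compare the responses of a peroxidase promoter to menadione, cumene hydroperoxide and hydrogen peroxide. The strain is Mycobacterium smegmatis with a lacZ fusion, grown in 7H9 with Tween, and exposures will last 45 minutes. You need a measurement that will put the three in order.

LacZ is also an introduced product at the mercy of the treatment, so its signal mixes promoter behaviour with reporter condition. This time the expected error is a deficit, which could scramble the order. The binding experiment is repaired by matching protein levels, but here reporter output is the measurement, so bypass the protein.

Oxidants can suppress β-galactosidase activity, probably by inactivation, hiding unequal amounts of induction. Colony counts and solvent or promoterless controls won't flag it.

1. Rank agents by quantitative RT-PCR from at least three independent cultures.
2. Incubate untreated LacZ extract with each dose or solvent for 45 minutes, adding reductant only at the assay.
3. Expose an operator-deleted fusion, measuring activity and mRNA.
4. Use enzyme values only at doses passing both checks.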